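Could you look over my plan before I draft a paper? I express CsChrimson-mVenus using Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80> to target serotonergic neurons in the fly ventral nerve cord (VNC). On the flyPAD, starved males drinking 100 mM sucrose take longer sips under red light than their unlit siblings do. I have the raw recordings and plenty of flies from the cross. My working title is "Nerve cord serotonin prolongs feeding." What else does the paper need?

Start with the anatomy, because your title depends on it. This genotype removes most brain expression, but can leave a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons. The SEL cells lie where known sugar-responsive neurons lie, so your light could be lengthening sips through the brain.

1. Stain brains and cords from the behavioral genotype for mVenus and serotonin. Count SEL and PLP cells in several flies, and assume they are included until shown otherwise.

2. Run full Trh-Gal4 and brain-restricted Trh-Gal4 with tsh-Gal80 beside your intersection. The two restricted genotypes may share brain cells.

3. Test fed flies and flies starved for about 24 hours. Trigger two seconds of light on food contact, since VNC serotonin also slows walking. Titrate intensity, keep your unlit siblings, and add illuminated genetic controls.

4. Analyze sip duration and inter-sip intervals separately. For roughly normal data, use Cohen's d, the mean difference divided by the pooled standard deviation. Otherwise use Cliff's delta, P(test > control) − P(test < control).

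5. Compare directions across genotypes and hunger states. Even if both broader drivers shorten sips, you have not localized your effect, because a small brain subset can act oppositely to the whole population.

6. Name every labeled group. If staining confirms all three, write, "Activating a combined population of VNC, SEL and PLP serotonergic neurons lengthened sips in starved males."

To test location, activate SEL neurons with a selective driver, or remove the residual brain expression and repeat the assay. Keep your title only if the longer sips persist with brain expression verifiably absent.

Be equally careful about crediting SEL. Those cells are identified by position alone, and both a feeding role for them and an indirect effect of slower walking remain hypotheses.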